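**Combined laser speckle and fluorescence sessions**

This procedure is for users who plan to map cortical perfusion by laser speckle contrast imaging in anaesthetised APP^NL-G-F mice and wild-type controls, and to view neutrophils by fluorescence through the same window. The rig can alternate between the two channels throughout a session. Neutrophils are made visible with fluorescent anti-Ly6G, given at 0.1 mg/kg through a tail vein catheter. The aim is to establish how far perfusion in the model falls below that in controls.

Acquire the resting speckle maps before any anti-Ly6G goes down the catheter. In anaesthetised mice of this amyloid line, the labelling dose produces a rise in cerebral blood flow within 1.5 hours, and none is detected in wild-types. The change is in the animal, so a speckle camera offers no protection from it. Maps taken after labelling can show a smaller deficit than the untreated mice have.

1. **Keep antibody out of the line during setup.** An early flush could otherwise deliver it before you have a baseline.

2. **Record resting perfusion in both genotypes with matched settings.** These maps supply the deficit. Injecting both groups first would be harmless to the comparison only if both responded equally.

3. **At the start of a project, assign some model mice to antibody and others to an equal volume of vehicle.** Findings on this effect differ among labs, so you need to see what happens in your animals. Use model mice, because a flat trace in wild-types cannot vouch for them.

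4. **Follow those mice for your usual session length, and compare their changes from baseline in the same regions.** The vehicle animals show what time and the injection alone do. A greater increase with antibody means that labelling shifts your perfusion readout.

5. **In routine sessions, label once the resting maps are saved.** You can then collect fluorescence images, noting the injection time so that earlier and later maps are never pooled. If the extra recording cannot be fitted in, try taking perfusion from an antibody-free cohort.

6. **Identify any dataset that has no pre-injection maps.** Present it as the deficit after anti-Ly6G, and explain that the untreated deficit may be larger.

Use the maps from step 2 for the headline comparison between genotypes.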